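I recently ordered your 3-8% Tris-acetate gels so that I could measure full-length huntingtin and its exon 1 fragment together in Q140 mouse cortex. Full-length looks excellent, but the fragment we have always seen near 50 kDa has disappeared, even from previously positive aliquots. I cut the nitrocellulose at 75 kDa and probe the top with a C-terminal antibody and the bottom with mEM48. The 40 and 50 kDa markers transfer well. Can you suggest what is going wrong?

The fragment is probably above your cut. Expanded polyQ fragments migrate anomalously, so Q140 exon 1 can run near 50 kDa on Tris-glycine gradients but near 100 kDa on Tris-acetate. Your C-terminal antibody cannot detect it there.

1. Reprobe the existing top piece with mEM48. Position varies between labs, so before choosing a new cut, confirm any band on uncut nitrocellulose with positive, wild-type and repeat-matched exon 1 transgenic lysates. Load less of the transgenic, which is much stronger.
2. If nothing appears, the fragment may be passing through during a long transfer. Shorten the transfer and use two stacked 0.2 µm membranes, probing both. Keep to nitrocellulose, since PVDF may lose the fragment.
3. Failing that, use your old gel for the fragment and Tris-acetate for full-length protein.

Include a secondary-only strip on the old system, because mouse IgG heavy chain also runs at 50 kDa and can mimic the fragment.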